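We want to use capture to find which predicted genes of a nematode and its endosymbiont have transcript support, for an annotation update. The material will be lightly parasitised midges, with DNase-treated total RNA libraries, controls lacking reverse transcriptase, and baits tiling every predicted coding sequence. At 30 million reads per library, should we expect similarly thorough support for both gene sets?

False support from genomic DNA is the familiar objection, and your DNase step and controls address it.

Less obviously, you are assuming that one enrichment will be equally selective for two different things. It can admit much more background with one, and any inventory taken at a fixed effort then loses its rarest entries first. In this case rRNA may occupy most of the nematode's reads, so that real but weakly expressed genes get labelled as unsupported predictions.

I would expect around 90% of bacterial reads to be coding, but plan for only 20-30% of the worm's, with much of the remainder multimapping to rRNA. At a light burden, 30 million × 0.23 mapping to the worm × 0.20 coding gives about 1.4 million useful reads. Capture may not stand in for poly(A) selection, which can raise both the worm-mapped share and the coding share to about half and so could give you nearer eight million. Why is unknown, and the evidence is limited and mixed across labs.

Test a low-burden sample first, mapping to midge, worm and bacterium jointly and keeping multimappers. Unless total RNA proves clean, use poly(A)-selected libraries for the worm, retaining total RNA for the bacterium and any transcripts without tails. Exclude predicted genes that overlap rRNA, and check by subsampling that detection has levelled off before listing any model as unsupported.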